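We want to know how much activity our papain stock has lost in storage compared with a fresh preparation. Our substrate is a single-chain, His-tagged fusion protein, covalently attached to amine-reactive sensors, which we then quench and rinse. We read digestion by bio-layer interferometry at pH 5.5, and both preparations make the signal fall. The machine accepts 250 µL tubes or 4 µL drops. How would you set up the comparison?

Most people would run both preparations in tubes and compare initial slopes, and that is the right choice here. Tubes become a problem near pH 5.5 when a His tag holds the substrate on Ni-NTA. Intact protein then leaches away, and the final wash and digestion belong in drops, where net loss essentially stops. Your substrate is attached covalently, so weakened tag binding cannot release it.

Use a fresh sensor with equal loading for every run. Wash for 60 seconds in a tube of reaction buffer, record a 30-second baseline in another, and transfer to a tube of papain diluted in that same buffer. Activate both preparations identically.

Fit the early linear decline, starting with about 2 to 10 seconds. Calculate −Δsignal/Δtime and subtract the buffer-only rate. Check that fully inhibited papain gives a nearly flat trace, and use the same nominal concentration for both preparations, within the range where rate is proportional to enzyme. The stored rate divided by the fresh rate, averaged over replicates, gives the fraction of activity remaining.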